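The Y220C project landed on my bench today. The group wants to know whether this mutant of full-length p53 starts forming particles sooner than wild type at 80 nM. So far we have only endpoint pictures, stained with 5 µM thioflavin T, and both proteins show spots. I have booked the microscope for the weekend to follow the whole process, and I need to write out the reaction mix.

This time the dye will be there during growth, so I can't simply reuse our staining recipe. Just 10 µM ThT can suppress dilute p53 aggregation, and I can't assume 5 is safe. I'll pencil in 1 µM, which should show separate particles without appreciably changing their formation. Excess dye isn't the goal. First I'll incubate 80 nM protein with 0, 0.5, 1, 5 and 10 µM, topping all up to equal dye before the final pictures. The lowest dose that works live and matches the undyed reaction's particle number, size and brightness goes into my mix.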